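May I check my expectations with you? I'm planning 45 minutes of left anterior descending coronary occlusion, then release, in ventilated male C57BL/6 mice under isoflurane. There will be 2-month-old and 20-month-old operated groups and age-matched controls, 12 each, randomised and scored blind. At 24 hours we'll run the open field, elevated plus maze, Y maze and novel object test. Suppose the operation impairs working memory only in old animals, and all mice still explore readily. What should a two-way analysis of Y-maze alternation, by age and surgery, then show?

Let's draw four cells, young and old against control and operated, and ask what else the procedure does to the score. Alternation is the percentage of successive three-entry sequences that visit all three arms, with chance at about 50% if we ignore immediate re-entries.

First we have isoflurane, ventilation, thoracotomy and analgesia, which can affect behaviour independently of cardiac ischaemia. Pain or sedation could leave too few entries for a reliable percentage, but all our mice explore readily, so that concern largely goes. These steps do limit attribution: unless the controls have sham surgery with matched drugs, we are measuring the whole operation. That is what your supposition concerns, so the prediction holds.

Next we have the handling, cleaning odours and earlier tests, which can alter curiosity or turning habits. With the same test order and a cleaned, dried maze, these are shared across groups. They would have to shift old operated mice by roughly ten points to mimic or conceal the effect, and we have little reason to expect that.

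Finally, could old controls already be at chance, leaving no room to fall? Twenty-month-old C57BL/6 mice may alternate somewhat less than young ones, but generally remain above chance, so compression is more likely than a complete floor.

We should therefore expect an age-by-surgery interaction, with old operated mice alternating less than old controls and the two young groups alike. As a rough illustration, both young groups might score 65 to 70%, old controls 60 to 65%, and old operated mice near 50%. Main effects of age and surgery may also appear, driven partly or wholly by that low cell. The quantity to report is the operated-minus-control difference in old mice compared with that in young mice, although a modest true interaction could miss significance with 12 per group.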